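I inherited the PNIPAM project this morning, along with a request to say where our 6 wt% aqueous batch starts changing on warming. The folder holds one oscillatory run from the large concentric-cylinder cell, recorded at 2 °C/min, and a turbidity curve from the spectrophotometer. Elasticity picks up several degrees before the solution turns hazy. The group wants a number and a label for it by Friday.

My instinct is to subtract something for sample lag, but that could worsen the error. If the sensor trails the liquid, this run already reads cold. That mechanism is unproven and findings differ between laboratories, so I'll check with an immersed thermocouple.

I need new aliquots at 2, 1, 0.5 and 0.2 °C/min. Their trend gives me the sign, and the value they settle on at low rates is Friday's number. If they never settle, I'll go slower. My label will be "pre-gel onset", because association can lift G′ ahead of both gelation and haze.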